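Skimming the colicin N story, I might conclude that this antibacterial protein doesn't need its receptor sugar, since E. coli lacking a sugar-supplying enzyme still lose potassium when exposed. But deleting the enzyme that attaches the sugar abolishes the response. The supply mutant possibly retains enough receptor.

In fly larvae, a repressor meant to confine fluorescence to genetic clones can leave the larval optic nerve lit, mimicking a misrouted axon. That escape is unexplained, so the cases share only a pattern: an assumed negative still gives a signal.

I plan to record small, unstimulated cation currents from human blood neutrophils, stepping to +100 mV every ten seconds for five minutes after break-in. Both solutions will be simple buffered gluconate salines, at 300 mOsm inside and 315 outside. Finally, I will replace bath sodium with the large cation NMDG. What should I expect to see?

I am treating a hindered pathway as a closed one, although a sensitive readout will register whatever gets through. Removing chloride resembles cutting the sugar supply, and hypertonicity resembles the repressor. I should expect outward current to creep upward, which I might misread as a slowly opening cation channel. NMDG may remove inward current, but that would not identify the outward carrier.

What is established for neutrophils is that dialysis activates the swelling-associated anion current without any swelling, and that gluconate carries it, though less well than chloride. Its size in my solutions needs measuring. I will first record in amphotericin perforated patch, where it stays essentially absent, and test 100 µM NPPB on the cation current there. If that current is unaffected, NPPB will go into every conventional bath, including the NMDG one.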